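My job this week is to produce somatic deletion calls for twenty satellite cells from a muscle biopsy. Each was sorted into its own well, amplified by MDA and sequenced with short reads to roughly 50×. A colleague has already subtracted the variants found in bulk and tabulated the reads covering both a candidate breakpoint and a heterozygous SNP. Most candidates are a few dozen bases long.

I am tempted to demand spotless haplotypes, but misclipped or mismapped reads mimic reference, and I would lose nearly a third of genuine deletions. I'll require two supporting reads, excuse one dissenter on the deleted copy, and forbid support on its homolog.

That admits more chimeras, so each cell needs its own cutoff. I'll divide candidates with support c by positions with c phaseable reads, then fit k1 + k2·exp(−k3(c−2)), all nonnegative. My cutoff is the first c from which the exponential contributes under 10% of the summed rate. Cells that won't fit or decay get excluded.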